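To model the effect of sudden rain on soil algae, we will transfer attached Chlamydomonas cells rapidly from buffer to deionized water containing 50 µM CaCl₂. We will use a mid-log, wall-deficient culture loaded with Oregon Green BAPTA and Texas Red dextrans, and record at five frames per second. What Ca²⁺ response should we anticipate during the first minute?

This paragraph models a natural event with cells stripped of a layer that their wild relatives possess. It is tempting to suppose that less covering simply means a larger response. But an outer layer may participate in detecting a stress, and cells without it may differ internally, so even the direction of the change has to be learned by experiment.

For this alga, the available evidence, though modest, says to anticipate flat traces. Wall-deficient cells can be unusually responsive to salt, but fail to spike on hypo-osmotic shock, perhaps because they lack wall-membrane contacts. You could wrongly infer that rain produces no Ca²⁺ signal.

I recommend substituting a walled wild type while keeping your near-water stimulus. You can then predict that half or more of the cells will respond, each with about four spikes of roughly two seconds, beginning some 16 seconds after the switch. Those spikes raise the green/red ratio by only about 6%, so specify a detection threshold of 3% over baseline for at least two consecutive frames, with false positives assessed in unstimulated cells.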